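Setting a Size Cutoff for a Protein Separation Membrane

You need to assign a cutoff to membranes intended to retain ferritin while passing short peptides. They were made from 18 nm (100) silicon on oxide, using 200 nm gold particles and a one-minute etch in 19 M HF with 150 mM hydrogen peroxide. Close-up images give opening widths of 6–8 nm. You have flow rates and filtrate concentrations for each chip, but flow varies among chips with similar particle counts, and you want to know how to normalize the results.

Check the shape of the openings before normalizing, because this much peroxide can produce slits. Their widths stay below 10 nm while their lengths range from nanometers to micrometers, so similar particle counts can give very different flows. Slits also sieve differently from circular pores of equal width.

The bath easily meets the bulk silicon guideline of [HF]/([HF] + [H2O2]) above 0.7, but that offers no assurance in an ultrathin layer. The oxide is thought to bar the gold's descent while excess oxidant lets it etch along the film.

1. Reimage by SEM with several micrometers in view, and follow each opening to its ends. Exclude slit-bearing chips from the cutoff calculation.

2. Make replacements with about 20 mM peroxide and the same HF concentration. This is the essential correction. Just before use, combine water, 49% HF and 30% peroxide at 160:320:1 by volume. Do not count on 40–80 mM being low enough.

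3. Keep the 200 nm gold. With little peroxide, it detaches and leaves 4–5 nm pores. Particles of 0.8–1.1 times the film thickness may lodge, and smaller ones sink through, leaving holes slightly wider than themselves.

4. Shield any bare backside oxide and etch for roughly 60 seconds under a 10–20 µL drop. Follow all HF precautions, since wetting even a little skin can be deadly.

5. Repeat the wide survey on a trial chip. If slits remain, hold HF steady and halve the peroxide.

6. Look for circular oxide undercuts, usually 200–300 nm wide, using differential interference contrast. Judge roundness by these, because good baths also leave occasional surface tracks.

7. Count the undercuts, obtain diameters by TEM and rerun the filtration. Normalize flow by pore count, and derive the cutoff from the new retention data.

This recipe has only narrow, qualitative support. Recheck shape if you use weaker HF, different doping or another metal, and avoid films near 5 nm thick, which tend to fragment.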